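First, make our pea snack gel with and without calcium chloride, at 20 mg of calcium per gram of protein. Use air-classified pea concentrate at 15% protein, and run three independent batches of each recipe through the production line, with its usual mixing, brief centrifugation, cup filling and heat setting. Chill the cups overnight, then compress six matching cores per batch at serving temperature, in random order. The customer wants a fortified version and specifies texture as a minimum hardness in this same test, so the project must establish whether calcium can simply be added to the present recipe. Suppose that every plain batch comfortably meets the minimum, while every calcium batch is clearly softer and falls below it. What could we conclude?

At 15% protein, a kilogram of mix holds 150 grams of protein and receives 3 grams of calcium, roughly 75 millimolar. That is plenty to change how pea proteins aggregate, so softening is physically believable.

The salt also brings about 150 millimolar chloride, and calcium binding to protein and to the phytate in air-classified concentrate releases protons. The fortified mix could therefore be both saltier and more acidic than the plain one. That would matter if I wanted to attribute the softness to calcium binding alone. But those changes come with adding calcium chloride to this recipe, so they belong in the result the customer cares about.

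The centrifugation gives me more pause. Calcium can clump protein before heating, and if the spin removes those clumps, the fortified cups could contain less protein and set more weakly for that reason. Yet this is the usual production step, and any such loss would also occur in the product sold. Skipping the spin or restoring the protein would test a different process.

Could chance or measurement explain the gap? Six cores from one batch are not independent, so I count three replicates per recipe. Still, every plain batch passes comfortably and every fortified batch is clearly softer and fails, which is hard to blame on ordinary batch scatter. Matching cores, equal chilling and random order leave little room for geometry, temperature or instrument drift. And because the customer specifies this very compression test, I need no assumption about how hardness relates to mouthfeel.

We could conclude, with good confidence, that calcium chloride at this dose cannot simply be added to the present recipe on the present line while meeting the hardness minimum. The result would leave open why the gel softens and whether another salt or a reformulation could succeed, but it answers the question asked, and the trial can run as designed.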